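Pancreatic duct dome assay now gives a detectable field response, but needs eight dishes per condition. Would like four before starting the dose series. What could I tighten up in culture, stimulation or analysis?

My best bet is to measure each dome against its own baseline and pair every stimulated dish with a sham from the same plating. Halving the dishes requires cutting the standard deviation by at least 30%, and nearer 40% with samples this small. First, split your existing variance into day, dish and dome components. Large day effects call for pairing, dish effects for tighter culture and stimulation, and dome effects for more domes per dish.

I'd work in this order:

1. Improve the readout, which you may be able to test on existing movies. Use volume rather than height or counts, record 60 minutes of baseline, and take the change in slope over one fixed window. Score collapses separately.

2. Sample about 15 to 20 domes per dish, chosen before stimulation within a set size range and away from the walls. The dish remains your replicate.

3. Standardize dome maturity. Fix seeding density, days after confluence and time since feeding, and use one serum and coating lot within a narrow passage range.

4. Make the delivered field reproducible. Use constant current, a fixed channel height and fresh bridges, and measure the field in each run. A 10% error in channel height gives about a 10% error in field.

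5. Let dishes settle for 30 minutes after mounting, hold temperature within 0.5 °C and keep pH steady. Retain bicarbonate and CO2, since duct transport depends on them.

Also plot volume change against the speed of the surrounding cells. Field-driven migration can deflate kidney domes that would otherwise swell, though duct cells may differ. If yours shrink where the sheet moves, try titrating the PI3K inhibitor LY294002 to stall it and analyze domes in stationary regions. Treat shams too, since it may affect transport.

Before committing, run four pairs across at least two platings with the analysis fixed in advance, and use that variance alongside your older data to recalculate power.

If it still falls short, you may not need eight per dose anyway. Fitting one trend across sham and four field strengths shares information, so four dishes per level can be enough. Run every level in each plating in random order, and put any extra dishes at sham and the highest tolerated dose.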